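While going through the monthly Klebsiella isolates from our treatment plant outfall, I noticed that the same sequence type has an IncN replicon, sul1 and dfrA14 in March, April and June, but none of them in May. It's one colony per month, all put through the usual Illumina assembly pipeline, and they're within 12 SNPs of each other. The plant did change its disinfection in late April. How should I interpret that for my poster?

I'd interpret this as one persistent or repeatedly introduced clone, with the May assembly lacking an IncN plasmid that probably carries sul1 and dfrA14. You can't attribute that to disinfection. Carriers and non-carriers may coexist every month, and one colony can't show their proportions. The markers were also back in June, and the plasmid could have been lost during culture or assembly. A pipeline can drop a whole plasmid from both contigs and graph despite recovering it in other isolates.

Before printing, map the May reads to the relevant contigs from April together with May's assembly. Good chromosomal depth with no coverage of the three markers or plasmid backbone supports real absence, while nearly complete coverage at a relative depth like April's means the assembly missed them. If it's ambiguous, run PCR on the sequenced extract and May stock, plus a trimethoprim disc test. Also see whether the markers share a contig, and call the linkage putative if they don't.

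Until then, say "not detected in the May assembly". If absence holds up, you could write: "Closely related isolates (within 12 SNPs) were recovered from March to June. IncN, sul1 and dfrA14 were detected in all except May's, whose reads also lacked them, consistent with variable plasmid carriage. With one isolate per month, any effect of the April disinfection change could not be assessed."

Make the clone's repeated recovery from the outfall your main finding. If you kept plate sweeps or enrichments, screening 20 to 30 colonies per month would show whether carriers were still common in May.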